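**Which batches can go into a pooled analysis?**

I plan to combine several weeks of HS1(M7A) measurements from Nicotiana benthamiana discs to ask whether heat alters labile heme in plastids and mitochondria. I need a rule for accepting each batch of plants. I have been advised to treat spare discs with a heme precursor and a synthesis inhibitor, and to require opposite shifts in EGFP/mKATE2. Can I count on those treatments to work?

Yes. In both organelles, as in the cytosol, 5-aminolevulinic acid (ALA) raises labile heme and gabaculine lowers it relative to buffer. Nuclei hardly respond, so leave them out of your rule.

Relying instead on the obvious control, a 0.5 mM hemin bath without surfactant, would have you rejecting good batches, since it draws no detectable response from a working sensor in these discs.

For each batch, give spare discs 24 hours in darkness with 1 mM ALA in 20 mM Tris, pH 7.4. Give others 24 hours with gabaculine in PBS, initially trying 125, 250 and 500 µM. Run both buffers alone too.

This advice does not come from a head-to-head comparison, and hemin results conflict between labs. Check yours by running hemin and its vehicle beside ALA on same-age discs carrying the cytosolic sensor. Include a fleeting hemin dip, because adhering pigment absorbs light. Rinse and image centrally. Hemin qualifies only by repeatedly reading below vehicle and dip.

Hold back unresponsive batches and troubleshoot them. Pool those in which ALA decreases the ratio and gabaculine increases it.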